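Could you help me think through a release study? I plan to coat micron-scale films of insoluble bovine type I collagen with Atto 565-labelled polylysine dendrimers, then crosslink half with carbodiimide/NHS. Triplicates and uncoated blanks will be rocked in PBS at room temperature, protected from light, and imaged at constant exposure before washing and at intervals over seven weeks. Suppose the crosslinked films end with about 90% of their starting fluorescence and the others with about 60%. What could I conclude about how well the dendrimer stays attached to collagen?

Polylysine dendrimers carry many amines, so they adsorb to collagen through multiple electrostatic contacts and hydrogen bonds. Carbodiimide/NHS then joins available amines to collagen carboxyl groups, tethering the dendrimer covalently as well as crosslinking the film. Atto 565 is a stable dye, so with dark storage, constant exposure and blank subtraction, fluorescence is a reasonable measure of how much remains.

The signal would also fall if the collagen itself washed away, particularly from the untreated films. However, insoluble type I collagen is fibrillar and retains natural crosslinks. PBS at room temperature is near neutral, well below its denaturation temperature and free of added proteases. I would expect swelling and perhaps a little shedding, but not enough breakdown to account for a 30-point gap, and tearing or peeling would be visible in your images. Any minor collagen loss would also make you underestimate how well the dendrimer holds on.

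You could therefore conclude that the dendrimer stays attached well under these conditions. Adsorption alone retains about 60% after seven weeks of washing, and crosslinking raises that to about 90%, cutting the loss roughly fourfold, as expected from covalent anchoring. Plot each film against its own starting value, with the spread across triplicates. An early drop followed by a plateau would indicate a loosely bound fraction leaving a firmly held remainder, whereas a continuing decline would indicate slow, sustained release.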